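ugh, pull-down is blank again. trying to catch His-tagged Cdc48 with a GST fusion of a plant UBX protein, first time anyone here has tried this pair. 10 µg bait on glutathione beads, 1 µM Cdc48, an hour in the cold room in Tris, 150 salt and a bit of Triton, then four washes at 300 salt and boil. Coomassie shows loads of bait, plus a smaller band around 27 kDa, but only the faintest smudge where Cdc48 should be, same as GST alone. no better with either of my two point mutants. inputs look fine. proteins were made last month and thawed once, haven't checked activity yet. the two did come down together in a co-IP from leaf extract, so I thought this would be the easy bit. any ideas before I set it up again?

My best bet is that the complex is falling off during those four 300 mM washes, as UBX interactions can be micromolar and exchange quickly. Bind with 5 µM Cdc48, then do three cold washes at 100 to 150 mM salt, under five minutes in total. Run your old washes alongside, keep GST alone, and blot for His. A known binder such as Shp1 or p47 makes a useful positive control.

The 27 kDa band is probably free GST, which is harmless if most bait is full length. Do check the main band's size, because UBX domains are usually C-terminal and easily lost to clipping. Leave the mutants out until wild type works.

Next I'd suspect the Cdc48. Check that it's hexameric by gel filtration, and cleave or move an N-terminal tag, since UBX binds the N domain. Nucleotide state can matter too, so include a tube with 1 mM ATPγS and 5 mM magnesium throughout.

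If it's still blank, skip washing altogether and look for depletion of about 0.2 µM Cdc48 from the supernatant by excess bait beads. Failing that, put your bait into leaf extract. Catching Cdc48 only there would suggest a bridging partner or plant modification, either of which fits your co-IP.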